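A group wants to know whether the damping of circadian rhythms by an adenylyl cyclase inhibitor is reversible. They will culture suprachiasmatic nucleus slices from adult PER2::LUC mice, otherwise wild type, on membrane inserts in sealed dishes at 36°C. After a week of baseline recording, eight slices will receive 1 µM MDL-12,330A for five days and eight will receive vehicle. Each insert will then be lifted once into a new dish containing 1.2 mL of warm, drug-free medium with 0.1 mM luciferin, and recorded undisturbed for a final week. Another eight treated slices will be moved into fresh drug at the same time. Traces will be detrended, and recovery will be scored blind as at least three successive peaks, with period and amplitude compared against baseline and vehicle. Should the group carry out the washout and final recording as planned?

A medium change is itself a stimulus to a cultured slice. It renews nutrients and luciferin and can resynchronise cells, so stronger peaks after transfer would not alone show that removing the inhibitor had done anything. The slices moved into fresh drug address this directly, since they receive the same handling and fresh medium. The vehicle slices, also transferred, show how much amplitude is normally lost by the third week in culture.

A single transfer will leave some inhibitor behind. If the insert carries over 20 to 50 µL, dilution into 1.2 mL gives roughly 15 to 40 nM, far below the micromolar concentrations at which this compound is normally effective. The compound is lipophilic, so tissue and membrane may hold more than that estimate allows. However, the slice is tiny relative to the bath, the starting dose is low, and there is a week for redistribution. Repeated rinses would remove somewhat more at the cost of further disturbing the tissue.

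Persistent inhibition of the enzyme is harder to exclude, and recovery might require new protein to be made. That would delay the return of rhythms, but seven days leaves room for a lag of several days followed by three peaks. It does limit what a negative result could mean, because retained drug, lasting inhibition and tissue damage would all look alike. None of these could produce a false recovery.

Detrending can make small fluctuations look rhythmic, but blind scoring of successive peaks, together with period and amplitude comparisons, makes that an unlikely source of error. Whole-slice light cannot distinguish cells regaining amplitude from cells regaining synchrony, though either would reverse the damping of the tissue rhythm. Eight slices per group should reveal a substantial recovery.

The group should carry out the washout and final recording as planned. Recovery that is absent in fresh drug would be strong evidence of reversibility, while the less likely outcome of continued damping should be reported only as no recovery within seven days.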